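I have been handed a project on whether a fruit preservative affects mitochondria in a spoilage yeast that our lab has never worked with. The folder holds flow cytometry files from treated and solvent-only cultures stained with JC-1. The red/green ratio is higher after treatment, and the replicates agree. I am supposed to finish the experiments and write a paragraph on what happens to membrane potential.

My first impulse is to write "hyperpolarization", but nothing here shows how this yeast stains when it loses potential. In *Prototheca wickerhamii*, the depolarizing uncoupler CCCP can raise the ratio. That evidence is narrow, and I shouldn't assume my yeast does the same. Still, agreeing replicates cannot tell me, so I need the control.

I'll stain vehicle, preservative and CCCP samples together under identical conditions, using several CCCP concentrations. Unstained cells, including treated ones, will give me the background. After subtracting it, I'll calculate R = red/green and F = R(sample)/R(vehicle) for each replicate, and inspect each channel separately.

Everything depends on CCCP, so I'll read it first. If its F is clearly below 1, I can provisionally use the usual interpretation. If it is near or above 1, I can assign no direction. I couldn't just flip the scale either, because the signal might reflect dye uptake, efflux or aggregation without tracking potential.

Next I'll check membrane integrity with propidium iodide and oxidation with DCFH-DA, in separate aliquots at the same dose and time. More oxidation would make mitochondrial involvement more plausible, while leaky cells could stain differently for that reason alone. I'll request electron microscopy if it is available, since mitochondria can be damaged even at doses that leave the ratio unchanged.

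None of those checks supplies a direction. Before claiming one, I need agreement from another potential-sensitive probe that passes its own uncoupler control.

For today, my paragraph says: "The preservative increased the JC-1 red/green ratio, but the assay has not been validated in this yeast." If CCCP turns out to raise the ratio too, I'll report that and describe a possible mitochondrial perturbation, leaving open whether and which way potential changed.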